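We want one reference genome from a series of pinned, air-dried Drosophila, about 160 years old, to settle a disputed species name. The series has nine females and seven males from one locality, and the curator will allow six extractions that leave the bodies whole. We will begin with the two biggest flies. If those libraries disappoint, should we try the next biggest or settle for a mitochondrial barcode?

Both fallbacks assume that the body with the most tissue has kept the most DNA. When something is preserved simply by losing water, bulk may work against it, because the interior stays wet and goes on decomposing.

Your biggest flies are almost certainly females, and so are the next biggest. You could spend all six extractions on the poorest material and wrongly declare the series unusable.

Try males next, or better still, include one in your first pair. Weak libraries from old pinned Drosophila can fall mainly among females, possibly through slower drying, while a male of just 1 mg can supply a whole genome. Not every lab finds this, so test it on your series.

Soak each intact fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Run a little paired 50 bp sequencing, compare insert length, mapped fraction and duplication between the sexes, and take the best library to full depth. If that is a male, remember that his X will have half the autosomal depth.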